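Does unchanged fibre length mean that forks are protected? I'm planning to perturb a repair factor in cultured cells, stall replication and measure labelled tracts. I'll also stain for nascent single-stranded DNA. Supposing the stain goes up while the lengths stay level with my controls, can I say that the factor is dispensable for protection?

Not yet. Hydroxyurea-treated MRC5SV40 fibroblasts give that pattern when RAD52 is inhibited, and an S1 nuclease protocol nevertheless shows MRE11-dependent shortening. Your system may differ, so check it directly.

Prepare control and perturbed cells for direct spreading, a mock digest and an S1 digest, harvesting before double-strand breaks build up. For the latter two, permeabilise for 5–10 minutes (100 mM NaCl, 10 mM MOPS pH 7, 3 mM MgCl₂, 300 mM sucrose, 0.5% Triton X-100). Rinse in PBS and then digestion buffer (30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl, 5% glycerol, pH 4.6). Incubate for 30 minutes at 37°C with 20 U/mL S1, omitting it from the mock. Rinse in digestion buffer, then PBS with 0.1% BSA, and scrape, pellet and spread.

Compare perturbed with control within each preparation. A deficit unique to S1 means that your tracts hold single-stranded DNA that length alone missed. One that emerges in the mock implicates handling. If it is unique to S1, repeat the digest on cells treated with 50 µM mirin to test MRE11 dependence.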